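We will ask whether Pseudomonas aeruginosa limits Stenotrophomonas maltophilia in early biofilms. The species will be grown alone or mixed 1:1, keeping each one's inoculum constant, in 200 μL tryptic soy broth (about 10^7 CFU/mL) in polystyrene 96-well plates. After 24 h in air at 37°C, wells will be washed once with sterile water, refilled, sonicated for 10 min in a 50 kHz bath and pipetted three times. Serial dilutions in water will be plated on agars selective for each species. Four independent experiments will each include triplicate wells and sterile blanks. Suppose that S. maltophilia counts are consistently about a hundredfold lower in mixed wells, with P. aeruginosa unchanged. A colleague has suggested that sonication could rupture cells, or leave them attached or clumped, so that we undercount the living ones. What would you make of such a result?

Consider what an attached S. maltophilia cell goes through at harvest. It gets a brief water rinse, ten minutes of ultrasound weakened by the bath and plate wall, some pipetting, and a wait in water before plating. Its envelope normally tolerates all of this, and bath sonication is far gentler than a probe used for lysis. Some cells will stay attached or clumped, as your colleague says, but that also happens in the single-species wells. To create your result, recovery would have to be a hundred times worse specifically in mixed wells. Pseudomonas matrix might trap some extra cells, but hiding 99% of one species while the P. aeruginosa count stays unchanged is unlikely.

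The same cell has also spent a day competing for oxygen and iron and encountering its neighbour's secreted inhibitors. It might therefore be injured and less able to form a colony on selective agar after dilution in water. That could enlarge the difference somewhat, but both organisms survive well in water, and such injury would itself reflect antagonism.

I would take the result as good evidence that P. aeruginosa strongly limits S. maltophilia in these 24-hour biofilms, reducing its culturable attached population about a hundredfold with no detectable cost to its own numbers. Matching each species' inoculum rules out simple dilution at the start. The counts do not distinguish killing from slower growth or poorer attachment, but you do not need to change the harvesting method to draw that conclusion.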